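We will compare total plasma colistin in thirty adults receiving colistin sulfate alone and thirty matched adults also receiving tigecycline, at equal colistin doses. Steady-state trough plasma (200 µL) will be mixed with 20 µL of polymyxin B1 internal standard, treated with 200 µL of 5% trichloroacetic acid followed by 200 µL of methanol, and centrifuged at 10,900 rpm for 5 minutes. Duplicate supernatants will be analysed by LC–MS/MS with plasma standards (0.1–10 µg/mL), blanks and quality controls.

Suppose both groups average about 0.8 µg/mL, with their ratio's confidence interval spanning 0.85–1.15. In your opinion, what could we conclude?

I first want to know whether the extraction could hide a real difference. Colistin is roughly half protein-bound, so some could go down with the pellet. However, acid denatures the binding proteins and keeps this small cationic peptide soluble, while methanol weakens the hydrophobic binding of its fatty tail. Polymyxin B1 is a close relative added before precipitation, so it should share any loss, and the plasma standards undergo the same treatment. Even a constant 30% loss would cancel in calibration and again in the ratio.

Could a concentration-dependent loss flatten the comparison? It would have to be steep around 0.8 µg/mL, which lies well inside the calibrated range, and it would show up as curvature or failed quality controls. A loss specific to one group seems even less likely. Tigecycline at a fraction of a microgram per millilitre is negligible beside tens of milligrams per millilitre of protein, and it would have to offset a true difference almost exactly.

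I also consider whether the acid could generate colistin in the tube. That matters with colistimethate, but these patients receive the sulfate, so there is no prodrug to hydrolyse. With acceptable quality controls, I'd trust the measurements.

I would conclude that steady-state total colistin troughs are similar with and without tigecycline, at about 0.8 µg/mL. The interval makes a difference of more than about 15% in either direction unlikely and lies within the conventional equivalence limits of 0.80 to 1.25, so it is positive evidence against an important effect on troughs. It gives no reason to adjust the colistin dose just because tigecycline is added. I'd keep the claim to total troughs in matched, non-randomised patients, since unbound drug, peak levels and clinical efficacy were not measured.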